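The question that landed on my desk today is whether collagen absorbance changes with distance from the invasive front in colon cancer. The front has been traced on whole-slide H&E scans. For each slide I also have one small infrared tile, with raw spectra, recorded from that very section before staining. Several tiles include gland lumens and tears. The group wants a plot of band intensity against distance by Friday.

Every distance depends on where I put the tile, so placement comes first. My instinct is to cluster both images and maximize mutual information (MI). But MI has no idea what a label means. Stroma sitting consistently on glass would earn credit, and I could end up measuring distances from some ragged margin. Merely giving glass a label would leave that credit intact.

I need the score to prefer empty on empty. I will mark empty pixels from raw integrated absorbance and from near-white areas of the glass-corrected scan, then cluster the rest at a common pixel size. For each placement, b will be the share of pixels empty in both images and m the share empty in just one. I will maximize restricted mutual information, MI + m·log₂(1−α) + b·log₂(1 + αm/b), working in bits and dropping the last term when b = 0. With α = 0.25, the cost is at most about 0.42m bits, so a few masking errors are tolerable and tissue clusters can pair however they like.

Before plotting, I will check that m is low, glands line up, and tiles stay put when I vary α and the cluster counts.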